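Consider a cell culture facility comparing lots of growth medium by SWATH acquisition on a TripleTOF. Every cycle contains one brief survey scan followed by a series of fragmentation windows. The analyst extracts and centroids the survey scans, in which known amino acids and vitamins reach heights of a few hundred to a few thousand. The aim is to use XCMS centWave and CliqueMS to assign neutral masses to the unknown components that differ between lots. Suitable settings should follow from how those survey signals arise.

Most analysts would begin with defaults and lower `snthresh` for sensitivity. But suppose a protonated ion has height H and its adduct has height fH. With H = 800 and f = 0.05, the adduct reaches 40. The default prefilter requires three scans at 100 or more and acts before `snthresh`, so only the protonated ion survives. CliqueMS needs both. Therefore, begin with `prefilter = c(0, 0)` and avoid demanding closely matched peak shapes. Since intensity scales vary, check with the filter on and off whether the known nutrients retain their companions.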